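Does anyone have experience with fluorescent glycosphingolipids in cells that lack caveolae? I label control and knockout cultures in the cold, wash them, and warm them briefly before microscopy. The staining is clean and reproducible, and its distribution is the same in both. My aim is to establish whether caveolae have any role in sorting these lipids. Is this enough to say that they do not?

Not yet. Faster routes probably dominate brief uptake, while the defect from losing slow-budding caveolae surfaces only after prolonged lipid excess. Give both cultures 5 µM albumin-complexed BODIPY-lactosylceramide continuously for 3 hours at 37 °C, wash, and chase for 1 hour. Then compare the fraction of signal in LysoTracker-positive compartments, expecting more in knockouts. Extending the chase after your cold pulse is no sure substitute, because it adds no lipid. Retain a 15-minute sample as a control that should match. Results vary among labs, so confirm the effect in independent clones.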